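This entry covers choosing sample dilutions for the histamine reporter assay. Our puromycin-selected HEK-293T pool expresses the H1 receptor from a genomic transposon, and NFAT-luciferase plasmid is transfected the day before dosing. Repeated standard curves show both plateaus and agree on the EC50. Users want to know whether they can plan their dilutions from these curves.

The receptor is already integrated, and only the reporter is transient. Sensitivity can be badly understated when both are co-transfected, but that does not apply here, so use the existing curves.

1. Dilute samples toward the measured EC50, because the response distinguishes concentrations well there.
2. Include standards in matching matrix on every plate, because reporter delivery and matrix affect the signal.
3. Accept readings above the vehicle mean plus three standard deviations and below the upper plateau, because values outside those limits cannot be interpolated reliably.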